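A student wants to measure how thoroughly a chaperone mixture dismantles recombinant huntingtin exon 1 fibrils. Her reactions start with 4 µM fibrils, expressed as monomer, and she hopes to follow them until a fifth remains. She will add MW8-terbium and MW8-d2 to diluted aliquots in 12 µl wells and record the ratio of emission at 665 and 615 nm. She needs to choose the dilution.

Below saturation, the ratio is approximately B + kfC, where C is starting well concentration and f is the fraction remaining. Only closely paired antibodies contribute to k, while unwashed label sustains background B. Detection requires kfC to exceed three blank standard deviations, which means fC above roughly 40 nM. A cautious 10 nM therefore fails even before disassembly.

For a threefold margin, C = 3 × 40/0.2 = 600 nM. Scaling 1 ng donor and 10 ng acceptor per 6 µl gives 2 ng and 20 ng. The limit is approximate, so confirm it and proportionality by titration.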